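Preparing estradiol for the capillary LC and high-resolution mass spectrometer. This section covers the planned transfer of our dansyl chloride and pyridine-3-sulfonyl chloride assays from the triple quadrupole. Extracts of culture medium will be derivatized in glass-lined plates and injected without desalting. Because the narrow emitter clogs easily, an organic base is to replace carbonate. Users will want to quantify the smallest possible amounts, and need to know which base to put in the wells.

Start with quinuclidine. On estradiol standards it gives about the same signal as carbonate. DMAP, the obvious substitute, loses about a third with dansyl chloride and more than half with pyridine-3-sulfonyl chloride, for reasons that remain unknown. Those figures come from standards, so confirm performance in medium extracts as part of the transfer.

1. Add the isotopic internal standard and dry the samples. It corrects concentrations but cannot recover sensitivity. Half the signal at equal noise doubles the quantification limit.
2. Dispense 20 µL of sulfonyl chloride at 2 mg/mL in acetonitrile, then 20 µL of quinuclidine at 1 mg/mL in acetonitrile. This supplies base without inorganic salts.
3. Seal, heat at 60 °C for 15 minutes, and evaporate. These conditions work, though they are not necessarily the best possible.
4. For pyridine-3-sulfonyl chloride only, add 500 µL of 20% (v/v) methyl iodide in acetonitrile, using tightly capped vials in a fume hood. Heat at 80 °C for 30 minutes and dry under nitrogen at 40 °C. This gives the derivative a permanent charge.
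5. Redissolve in 40 µL of mobile phase. The standard injection is 10 µL, which should be reduced if the capillary column requires it.
6. During the transfer, derivatize equal amounts of spiked extract with quinuclidine and with carbonate. Run both on the triple quadrupole to spare the emitter. Compare absolute areas, because ratios hide shared losses.
7. If quinuclidine lags, try additional base or longer heating, which may improve conversion. Next, use post-column infusion to look for ion suppression.

Do not apply this substitution to the aryl fluoride MPDNP-F, for which DMAP gives nearly complete conversion and a little more signal. Release the sulfonyl chloride plate methods with quinuclidine when step 6 shows comparable areas.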